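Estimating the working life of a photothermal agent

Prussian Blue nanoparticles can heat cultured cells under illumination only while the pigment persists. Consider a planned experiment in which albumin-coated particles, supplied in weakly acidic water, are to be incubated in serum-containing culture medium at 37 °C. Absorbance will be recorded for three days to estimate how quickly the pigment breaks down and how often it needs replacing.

Read the particles in the culture medium immediately after mixing, and take that value as the working 100%.

The reason comes from a simpler system. When cubes of about 40 nm coated with human serum albumin pass from mildly acidic water into pH 7.4 phosphate, their maximum moves from near 710 nm to near 685 nm and weakens by about a fifth. This takes seconds and reflects a reversible acid-base equilibrium. Actual breakdown takes hours. A standard prepared in water merges the two and makes the pigment seem less durable than it is.

Neither the size nor the reversibility of that step is established in medium, in serum or at 37 °C. The following procedure is therefore a starting point that includes a check, and a flat 20% allowance cannot replace it.

1. Equilibrate the medium to its working temperature and pH, and reserve some without particles as a blank.
2. Make equal dilutions of stock in water and medium. Scan both at once and repeatedly for five minutes. If they agree, water is also an acceptable reference.
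3. If they differ, acidify a fresh dilution in medium to the pH of the water sample, treating the blank alike. Correct for the added volume and regard unrecovered absorbance as possible early loss. Do not stop near pH 5, where albumin-coated particles clump and scatter light.
4. Start the incubation samples, recording each at 690 nm as soon as it is mixed.
5. Keep the pH constant through all later readings. Bicarbonate media become more alkaline in room air, and a pH change alone can alter the signal.
6. Compute 100 × A(medium, t) / A(medium, 0) from blank-corrected values, using a separate starting value for each medium.

Report any initial step separately, and take the breakdown rate from the decline after mixing.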